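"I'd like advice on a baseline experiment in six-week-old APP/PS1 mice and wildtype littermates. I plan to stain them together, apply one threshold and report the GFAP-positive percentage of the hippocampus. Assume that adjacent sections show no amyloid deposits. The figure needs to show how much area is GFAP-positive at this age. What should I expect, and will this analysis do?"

Your analysis will do, and similar coverage in the two genotypes would be unsurprising. The total can mislead when plaques are abundant, because it can fall while large GFAP clusters increase. Results on that differ between labs, so in older animals you would check by size-filtering the masks. Your mice have no deposits, however, so there is no plaque-associated response to overlook, and positive area is exactly what your figure needs. Measure total coverage blind to genotype, as one value per mouse, and report it as planned.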